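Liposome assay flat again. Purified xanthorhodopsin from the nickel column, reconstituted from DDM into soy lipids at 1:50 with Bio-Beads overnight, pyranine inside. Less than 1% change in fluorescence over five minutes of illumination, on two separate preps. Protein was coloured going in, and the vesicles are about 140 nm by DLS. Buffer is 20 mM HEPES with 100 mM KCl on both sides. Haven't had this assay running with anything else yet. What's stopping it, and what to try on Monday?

My best bet is that the assay is hiding the pumping. Without valinomycin, a small amount of proton transfer builds a voltage that opposes further transport, and 20 mM HEPES absorbs most of the resulting pH change. I'll remake the vesicles with 1 mM HEPES, 100 mM KCl and 0.5 mM pyranine at pH 7.3, remove outside dye on a desalting column, and add about 100 nM valinomycin before illuminating.

On Monday, I can first try valinomycin on the existing vesicles, then test the readout with a small acid pulse. A large instant drop means outside dye, a drift over minutes means sealed vesicles, and equilibration within seconds after desalting means leaks. Gramicidin should finish the equilibration. If they leak, residual DDM is likely, so I'll use three changes of fresh Bio-Beads.

Next comes the light. I want tens of mW/cm² at around 560 nm on the sample, with a filter protecting the detector. I'll read emission at 510 nm, exciting at 455 and 405 nm in brief, dim pulses, since the measuring beam can also drive the pump. Protein-free vesicles will reveal bleaching and heating, and a real signal should reverse in the dark and disappear with 5 µM CCCP.

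If those checks pass, mixed orientation could be cancelling the signal. Inserting protein into preformed, detergent-destabilized liposomes often favours one direction, and either sign of response counts. Colour going in doesn't prove the protein survived or inserted, so I'll also check that it floats with the lipid on a sucrose gradient and retains its retinal absorbance.

Since this assay has never worked here, I'll reconstitute bacteriorhodopsin or proteorhodopsin alongside. If that works and mine stays flat, I'll try a pH electrode on the expressing cells in unbuffered salt, which tests the pump without purification or reconstitution. If my His tag is C-terminal, I'll include an untagged version in that test, since even a small tag there can occasionally silence a rhodopsin, though most tolerate it.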